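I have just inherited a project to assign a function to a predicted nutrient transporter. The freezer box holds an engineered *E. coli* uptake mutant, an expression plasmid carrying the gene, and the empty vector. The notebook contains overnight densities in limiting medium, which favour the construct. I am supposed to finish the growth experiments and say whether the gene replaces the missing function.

My first instinct is to add replicates, but they would faithfully repeat any fault in the control. Is the gene helping, or is the empty vector hurting? In GR536, intact pBAD30 promotes lysis by a resident ϕ80 prophage, and merely interrupting the cloning site eases it. That is only one host and vector, so I need to test mine.

The comparison that matters most is empty vector against the plasmid-free host and an inactive version of my insert. I will grow these alongside the construct in limiting and replete media, since lysis despite plentiful nutrient argues against starvation.

Overnight readings miss cultures that lyse and recover. I want a reading every six minutes, plotted linearly, with attention to stalls below OD600 0.25. Around any stall, I will spin down samples and spot tenfold supernatant dilutions on a sensitive lawn to count plaques.

If only the empty vector suffers, I will switch to the inactive insert, once it proves to grow like the plasmid-free host. Rescue then means beating that control specifically under limitation. Proving transport will take uptake measurements.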